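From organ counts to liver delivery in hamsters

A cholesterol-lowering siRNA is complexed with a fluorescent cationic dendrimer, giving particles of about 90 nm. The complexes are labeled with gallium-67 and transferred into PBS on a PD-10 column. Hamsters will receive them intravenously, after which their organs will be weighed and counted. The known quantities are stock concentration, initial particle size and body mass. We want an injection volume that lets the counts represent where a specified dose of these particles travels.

A counter records label regardless of what carries it. Suppose a fraction f of the injected activity is in aggregates. If an organ captures a fraction S of small particles and a fraction L of aggregates, its observed share is

U = (1 − f)S + fL.

We want S, so the error is f(L − S). In the lungs, where capillaries can trap clumps, L may greatly exceed S.

Injecting the pool directly assumes that f is zero. Yet desalting electrostatic complexes into PBS can itself create micron-scale aggregates. Counts cannot separate the two terms, so we must reduce f physically. A 0.22 µm pore lies between the two sizes, provided that excess chelator has not enlarged the main population toward 200 nm.

Now consider concentration. If mass M is loaded, column and filter recoveries are r and q, and the final volume is v, then C = Mrq/v. Expect q to be roughly 0.8. It cannot be read from light scattering, which overweights large particles, so C must be measured. The procedure follows.

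1. Condition the column with about 25 mL PBS, apply the sample, and collect PBS fractions of about 0.2 mL.
2. Merge those richest in both activity and fluorescence, totaling about 1 mL.
3. Filter through sterile 0.22 µm PVDF.
4. Determine C in the filtrate against matching particle standards, measure its activity per milliliter, A, and check purity by thin-layer chromatography.
5. For dose per kilogram D and body mass m, inject V = Dm/C, provided that V is permitted and AV is enough to count.

Reduced organ bias is reasoned here rather than demonstrated, and dendrimers need their own validation. Beforehand, use nonradioactive gallium and follow size through labeling, desalting and filtration. Require adequate recovery, one final population with polydispersity under about 0.3, and an agarose gel showing free siRNA with heparin but none without.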